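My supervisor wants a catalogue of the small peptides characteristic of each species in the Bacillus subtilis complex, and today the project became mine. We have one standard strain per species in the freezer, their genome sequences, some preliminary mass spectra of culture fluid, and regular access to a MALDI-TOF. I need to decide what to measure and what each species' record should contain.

I can't let one standard strain speak for a species. Such strains sometimes lack the signature lipopeptide even with its genes present. The usual B. subtilis laboratory strain does because its activating enzyme, Sfp, is defective. Genomes would therefore promise too much, while these spectra alone might show too little. Evidence on how often this happens is thin, so I'll write records per strain from observed chemistry, adding further isolates and a confirmed producer for each family.

Culture fluid won't settle absence either. It suits fengycins and the widely shared bacillibactin, but pumilacidins sit chiefly on cells. I'll pair every supernatant with a surface extract in 50% acetonitrile with 0.1% trifluoroacetic acid.

My cultures will cover LB, tryptic soy and glucose–glutamate media from roughly 8 to 72 hours. I'll acquire m/z 800–3500 in positive reflector mode using cyano-hydroxycinnamic acid, then test assignments against blanks, adducts and fragments. A negative entry will need absence throughout, a successful producer control and a matching protein fingerprint. Even then, I can't exclude traces.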